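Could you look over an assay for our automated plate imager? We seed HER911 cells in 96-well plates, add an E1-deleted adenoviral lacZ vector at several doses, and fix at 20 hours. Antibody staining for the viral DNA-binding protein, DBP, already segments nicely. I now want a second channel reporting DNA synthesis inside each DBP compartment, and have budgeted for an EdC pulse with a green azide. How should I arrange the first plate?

Change the label before ordering anything. HER911 cells, like HEK293, replicate the vector without putting useful amounts of EdC into its DNA. Your software would find the compartments and report near-background synthesis in them, however long the exposure.

Buy 5-vinyl-2′-deoxyuridine (VdU) and acridine orange–6-methyl-tetrazine (AO-6MT). This probe intercalates into DNA, which greatly speeds its copper-free reaction with VdU, so don't substitute an ordinary tetrazine dye.

1. Pulse from 16 to 20 hours, titrating VdU across the columns up to 50 µM. Reserve an infected column without VdU.
2. Apply 3% paraformaldehyde for 15 minutes, 25 mM ammonium chloride for 10 minutes, and 0.5% Triton X-100 for 5 minutes.
3. Stain DBP in far-red, leaving green for the probe.
4. Give every well fresh 50 µM AO-6MT in PBS for 4 hours at 37°C.

Measure green intensity within the DBP masks. Move on to your dose series once signal concentrates there and clearly exceeds that in the column without VdU, which shows how much the probe contributes alone.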